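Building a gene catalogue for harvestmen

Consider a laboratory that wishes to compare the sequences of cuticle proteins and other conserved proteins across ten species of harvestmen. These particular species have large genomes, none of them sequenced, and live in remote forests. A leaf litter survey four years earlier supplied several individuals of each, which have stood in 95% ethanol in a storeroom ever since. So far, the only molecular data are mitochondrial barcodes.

The first material to test is the RNA in the stored animals. Transcripts supply coding sequence with the introns already removed, whereas shotgun data are dominated by noncoding DNA and capture is confined to its baits. Workers often overlook this option because they expect unfrozen specimens to yield a few dozen genes. In spiders, that guess can be a hundredfold too low, and BUSCO recovery can approach 90%. Dehydration is the probable reason.

A whole animal is blotted, ground over liquid nitrogen, and extracted with 900 µl of TRIzol and 8 µl of glycogen, with larger volumes for larger bodies. Extracts with the best overall fragment sizes are converted to cDNA and amplified by a low-input method. Nextera XT libraries are then sequenced from both ends, and an assembler such as Trinity rebuilds transcripts from the overlaps.

Extension to harvestmen is reasonable but needs a pilot that includes the oldest material and distinguishes complete from fragmented BUSCOs. Vouchers and spares should be retained. Suitability for expression measurements, 70% ethanol, formalin or decades of storage is not established.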